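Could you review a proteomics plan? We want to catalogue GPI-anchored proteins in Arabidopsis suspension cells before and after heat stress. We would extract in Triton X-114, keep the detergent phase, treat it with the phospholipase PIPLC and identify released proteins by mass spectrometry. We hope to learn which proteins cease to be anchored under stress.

Keep the first aqueous phase too. In mouse N2a cells, some anchored, aggregation-prone prion mutants stay partly in that phase. Whether stressed plant proteins do likewise needs checking before you interpret a disappearance.

Begin with native digests, with and without PIPLC, and follow a known endogenous anchored protein. Candidates that shift carry an anchor. For those that resist while the control shifts, or have a large aqueous pool, bring the unresolved material to 2% Triton X-114.

Mix 120 µL with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% detergent buffer, separate at 37°C and discard the aqueous layer. Dilution alone, to around 0.5 M guanidine, does not permit digestion. Clear the detergent layer on ice with 550 µL of 0.1% buffer, incubate matched samples with and without 8 U PIPLC for 2.5 hours at room temperature, and separate for mass spectrometry.

Some anchors resist this enzyme, so list released proteins as anchored and the remainder as undecided.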